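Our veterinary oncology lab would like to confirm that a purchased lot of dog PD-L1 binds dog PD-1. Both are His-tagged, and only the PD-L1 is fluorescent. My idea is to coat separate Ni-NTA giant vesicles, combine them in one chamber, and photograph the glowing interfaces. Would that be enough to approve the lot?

No. Commercial PD-L1 can brighten interfaces by itself, and your dog version needs checking. Membrane crowding and alignment may let weak attractions cooperate. Image PD-L1 vesicles alone at your assay loading, dividing interface intensity by the two free-membrane intensities added together. If this exceeds the ratios for both a lipid dye and CD58 alone, the lot self-binds. In that case, give PD-1 vesicles a distinct lipid dye and count only interfaces with them. Approve the lot if those are clearly more enriched than interfaces with marked vesicles lacking PD-1.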